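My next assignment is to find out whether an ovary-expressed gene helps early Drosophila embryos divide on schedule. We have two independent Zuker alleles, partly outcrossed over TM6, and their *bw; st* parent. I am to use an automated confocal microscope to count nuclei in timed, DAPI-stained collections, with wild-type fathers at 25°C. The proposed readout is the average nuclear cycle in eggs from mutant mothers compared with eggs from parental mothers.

My worry is the reference average. This parent can hatch only about half its eggs, whereas partly outcrossed mutant/TM6 mothers hatch over four-fifths. Its losses seem to fall at or before the first mitosis, through either arrest or missed fertilization. Eggs sitting at the starting line would pull its average down and could hide a slow mutant, however accurately the microscope counts.

So I need heterozygote mothers too, with the same males, and a hatch count before booking the instrument. If both controls do well, I can use the parent directly.

Otherwise I will add a sperm tail marker and assign each egg a stage, using cycle ≈ 1 + log2(nuclei) through cycle 8. I will compare genotypes with everything included, then without eggs that have not completed cycle 1, reporting both comparisons and each fraction removed. The filtered comparison says nothing about a role in the first division, and neither measures the mutation's hatching cost.

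If the controls then agree and both alleles trail them, I will call a maternal effect likely and start a transgenic rescue.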